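Flow cytometry with antibodies is meant to tell you how much capsule coats a bacterium. Staining live cells seems gentlest, since formalin might damage the antibody's targets. For some loosely held capsules, however, polyclonal antibodies bind well after fixation, which probably also stops the coat from washing away.

Analysts measuring drugs in rat eyes have a similar instinct, and dissect fresh tissue to avoid losing the drug. Yet a short formalin bath makes the layers easier to separate and can leave most of the drug in pigmented eyes, for unknown reasons. In each case, more information withstands preparation than its users expect.

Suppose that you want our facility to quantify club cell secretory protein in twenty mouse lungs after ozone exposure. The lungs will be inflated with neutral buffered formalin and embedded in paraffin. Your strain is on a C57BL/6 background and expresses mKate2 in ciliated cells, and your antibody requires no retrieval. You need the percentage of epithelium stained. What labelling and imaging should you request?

We start by asking what was detectable before preparation, because it may be detectable afterwards. Your counterpart to the capsule and the drug is the reporter, whatever preserves each of them. Those two were the intended targets, whereas this one must be kept out of the measurement. Otherwise ciliated cells could pass for club cells and make a depleted lining look intact.

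Expect mKate2 to remain visible through our Texas Red filters after fixation, embedding and dewaxing, and to add to any area measured with Alexa Fluor 594. Request Alexa Fluor 647 with excitation near 640 nm, and include a reporter-negative lung given the same ozone exposure. We will first image DAPI-only sections of both genotypes at identical settings, and stain your series once the reporter alone gives virtually no area in the measurement channel.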